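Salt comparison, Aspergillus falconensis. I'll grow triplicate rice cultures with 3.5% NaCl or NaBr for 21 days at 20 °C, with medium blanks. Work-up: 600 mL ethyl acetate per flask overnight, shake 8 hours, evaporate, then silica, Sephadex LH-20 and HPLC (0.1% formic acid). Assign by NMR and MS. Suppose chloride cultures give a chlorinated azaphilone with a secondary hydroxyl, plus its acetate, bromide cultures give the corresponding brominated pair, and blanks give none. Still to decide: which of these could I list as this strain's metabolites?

The clean blanks rule out rice, salts and solvents as sources of the azaphilones. The halogen follows the salt supplied, as expected if a fungal halogenase accepts either chloride or bromide. Halide salts would not halogenate these compounds unaided, and the work-up adds no oxidant.

Could the acetates form during the day spent in ethyl acetate? That would require transesterification of a secondary alcohol by an unactivated ester, which is very slow at room temperature without strong acid, base or a suitable enzyme. The extraction adds no acid or base, and a wet rice culture is a poor setting for lipase-driven acetylation because water competes for the acyl group. Ordinary passage through silica and LH-20 is too mild, and dilute formic acid supplies no acetyl groups. Making enough acetate this way to isolate and assign by NMR is therefore unlikely, whereas O-acetylation from acetyl-CoA is a routine step in fungal biosynthesis. An alcohol alongside its acetate is an ordinary pair for a pathway to produce.

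The brominated pair depends on added bromide, but the fungus still builds the skeleton and installs the halogen, so those entries simply need their culture conditions stated.

I can list all four as metabolites of this strain: the chlorinated alcohol and its acetate from rice with 3.5% NaCl, and the brominated alcohol and its acetate from rice with 3.5% NaBr.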